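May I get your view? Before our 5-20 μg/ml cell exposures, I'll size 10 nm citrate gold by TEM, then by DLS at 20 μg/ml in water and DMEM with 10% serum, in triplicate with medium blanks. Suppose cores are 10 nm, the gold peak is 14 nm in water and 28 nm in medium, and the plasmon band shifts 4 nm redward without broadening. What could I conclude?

The first question is whether sizing at 20 μg/ml represents the lower doses. A 10 nm gold sphere weighs about 10⁻¹⁷ g, giving roughly 2 × 10¹² particles and 6 cm² of surface per millilitre. Coating that area takes a few micrograms of protein, against roughly 4,000 μg/ml available. Protein is therefore in about thousandfold excess even at the highest dose and cannot run out.

Coating also competes with salt-induced aggregation. Each particle meets another roughly every tenth of a second, but meets proteins within microseconds, so coating should win when gold is added to complete medium. At 5 μg/ml, particle collisions are four times rarer, making the tested concentration the more demanding case. The suspension is also too dilute for appreciable multiple scattering.

Serum itself scatters comparably to this much gold, or more strongly, and its lipoproteins overlap the relevant size range. This makes 28 nm approximate and the comparison with medium blanks important. However, the plasmon band reports independently on the gold. Substantial aggregation would broaden it or add a red shoulder, whereas a clean 4 nm shift fits the higher refractive index of adsorbed protein.

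The supported conclusion is that the 10 nm cores are well dispersed in water, with an ordinary hydrodynamic diameter of 14 nm, and remain largely dispersed in medium while acquiring a protein corona that adds roughly 7 nm to their radius. This should hold across 5 to 20 μg/ml for the same mixing procedure and the time interval measured.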